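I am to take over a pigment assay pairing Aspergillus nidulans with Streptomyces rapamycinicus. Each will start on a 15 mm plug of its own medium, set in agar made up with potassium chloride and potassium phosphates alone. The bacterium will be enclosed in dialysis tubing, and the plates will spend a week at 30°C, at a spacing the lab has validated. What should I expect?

Hidden hyphal contact is the obvious worry, but the tubing excludes it.

I notice that many recipients will draw on one modest source, which can leave each one short. In peptide database searches, admitting too many candidate sequences similarly lets wrong ones take spectra from the right ones. For such crowding to matter here, the fungus needs food to grow thick. Across a plate of minimal medium it does, and induced colour nearly vanishes, possibly because the inducer is divided among too many cells.

My bulk agar, though, supplies neither carbon nor nitrogen. Hyphae leaving the plug will be sparse, which is the condition in which this assay works. I'll run it unchanged, with the routine fungus-only plate. Around day seven I expect yellow on the side facing the bacterium, somewhat faint because of the tubing, and none on the far side.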